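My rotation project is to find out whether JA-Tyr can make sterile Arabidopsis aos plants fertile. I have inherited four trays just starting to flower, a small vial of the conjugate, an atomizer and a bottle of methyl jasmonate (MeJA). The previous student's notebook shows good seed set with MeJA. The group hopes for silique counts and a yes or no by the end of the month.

What would a "no" mean? Very little, since JA-Ile, which certainly is active, almost never rescues from an atomizer. MeJA probably reaches enclosed anthers that conjugates miss, and detecting JA-Tyr in whole flowers wouldn't show otherwise. This rests on little evidence, so I'll check it and save my vial.

For two weeks, groups of six get daily 0.1% Tween-20, 500 µM JA-Ile or, in a separate chamber, 440 µM MeJA. No MeJA response means my setup is faulty. No JA-Ile response means trying something else, perhaps pipetting into buds or testing COI1 binding with several JAZs.

Only after JA-Ile rescues consistently will I spend JA-Tyr on plants, with matching delivery and all three controls. I'll tally fertile plants and siliques apiece, ignoring one-offs. A negative would then mean less activity or less access.

A "yes" could just be recycling into JA-Ile, so I also need aos gh3.10 jar1, checked for JA-Ile by LC-MS against blanks and untreated aos. Rescue there would suggest that JA-Tyr, or some other metabolite, acts without JA-Ile.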